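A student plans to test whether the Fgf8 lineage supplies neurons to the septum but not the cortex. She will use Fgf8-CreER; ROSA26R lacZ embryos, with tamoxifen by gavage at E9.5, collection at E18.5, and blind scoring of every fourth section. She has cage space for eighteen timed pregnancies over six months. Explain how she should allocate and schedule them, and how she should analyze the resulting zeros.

Half of the hypothesis predicts that nothing will be seen, so the allocation depends on what else could produce a zero. In any tracing experiment, descendants are invisible if their ancestors went unmarked or if they fail to express the marker themselves. These errors are systematic, and extra replicates simply reproduce them.

Both could favor her hypothesis. Delaying tamoxifen from E8.5 to E9.5 can greatly reduce cortical labeling in this lineage. In addition, ROSA26R appears to leave some of its neurons unlabeled even at E18.5, for reasons not understood. Eighteen identical litters might thus agree on a false exclusion.

Because an unstained cortex would not demonstrate a lack of contribution, the first pregnancies should test recombination. ROSA26R labels most adult forebrain neurons with suitable drivers, which makes timing and efficiency the place to begin. Having confirmed that the driver lacks a neomycin cassette, she could give three litters each to E8.5 and E9.5 pulses.

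Laboratories differ over how complete ROSA26R labeling is, so the remaining twelve should test it in her hands. She could allot six to ROSA26R and six to a separate cross with Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which shows neurons but no progenitors, leaving one of each untreated. Dosing, section levels and the E18.5 endpoint must match.

In the analysis, cortical label confined to the Tau cross indicates a ROSA26R false negative. She should apply no correction factor, since the evidence for missed neurons is qualitative. Any remaining zeros mean that no contribution was detected with that driver, timing and those reporters.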